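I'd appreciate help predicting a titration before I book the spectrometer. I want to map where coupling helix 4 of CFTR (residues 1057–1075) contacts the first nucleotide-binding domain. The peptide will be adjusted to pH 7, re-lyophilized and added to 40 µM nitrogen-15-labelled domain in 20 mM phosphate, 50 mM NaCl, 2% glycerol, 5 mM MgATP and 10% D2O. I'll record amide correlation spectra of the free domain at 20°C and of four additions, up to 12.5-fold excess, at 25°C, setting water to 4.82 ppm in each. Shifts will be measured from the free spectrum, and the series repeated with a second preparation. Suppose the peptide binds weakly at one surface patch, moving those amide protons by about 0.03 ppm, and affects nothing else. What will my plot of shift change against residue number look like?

Your free spectrum is at 20°C and your additions are at 25°C, which matters because water moves upfield by about 0.01 ppm per degree. Holding it at 4.82 ppm adds roughly 0.05 ppm to every proton shift in the warmer spectra. Warming also moves the amides themselves upfield, typically by 0.01 to 0.05 ppm over five degrees, depending on hydrogen bonding. That cancels the referencing error unevenly, leaving apparent changes of roughly zero to 0.04 ppm.

Your plot will therefore show a raised, jagged baseline across the whole sequence, comparable to the 0.03 ppm binding signal. Contact residues could rise above it or sink into it depending on their direction of movement, so you won't pick out the patch reliably. The second preparation will reproduce the same pattern.

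The giveaway will be a jump at the first addition, after which only the patch keeps moving. Comparing the four additions with each other could recover it, but it is better to record the free domain at 25°C too and reference to internal DSS.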